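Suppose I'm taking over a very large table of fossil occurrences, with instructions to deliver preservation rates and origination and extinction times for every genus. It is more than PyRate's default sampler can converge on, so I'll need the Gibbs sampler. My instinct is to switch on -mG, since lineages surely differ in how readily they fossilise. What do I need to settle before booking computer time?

The biggest decision is that flag, and my instinct is a poor guide. More realism won't help if the chain can sit quietly for ages and then jump. Gibbs sampling with -mG does just that in PyRate v3 on some big brachiopod and bivalve genus tables. With the flag off, their times and preservation rates are practically those from Metropolis-Hastings. Whatever my clade, that's where I should start.

I need ten age randomisations, a preservation model picked by -PPmodeltest, and -pP 1.5 0 if it picks the time-variable Poisson. I'll allow 10 million iterations each, drop 10%, and keep going until effective sample sizes top 200.

I can't count on the replicates agreeing just because the flag is off. Before pooling, I'll read the traces end to end and overlay preservation rates per bin. If they're far apart, I'll reseed the two extremes without changing their ages. Disagreement on identical ages would mean they haven't converged.

I'll book ten runs without -mG and say in my report that lineage differences in preservation are ignored.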